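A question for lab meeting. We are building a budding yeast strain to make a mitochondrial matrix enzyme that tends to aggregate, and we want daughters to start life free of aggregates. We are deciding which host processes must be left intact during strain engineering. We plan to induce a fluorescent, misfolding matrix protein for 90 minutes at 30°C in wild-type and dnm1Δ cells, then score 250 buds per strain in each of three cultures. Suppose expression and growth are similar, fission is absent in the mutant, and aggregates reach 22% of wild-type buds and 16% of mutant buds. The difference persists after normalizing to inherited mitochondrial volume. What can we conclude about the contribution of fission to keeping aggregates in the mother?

Aggregates appear in 22% of wild-type buds and 16% of mutant buds. If fission were needed to keep them in the mother, the simple expectation would be more affected buds without it, and the difference runs the other way. With 750 buds per strain, counting noise alone is an unlikely explanation, provided the three cultures agree.

Similar expression and growth make a lower protein supply or a longer cell cycle unlikely causes. Normalizing to inherited volume also addresses the possibility that mutant buds merely receive less mitochondrial material.

The score, however, records whether a bud contains at least one focus bright enough to see. That depends on how many foci exist and how the protein is divided among them, as well as on how well each is retained. Without fission, mitochondria form a more continuous compartment, in which misfolded protein could collect into fewer, larger deposits. A mother with two deposits has fewer chances to pass one on than a mother with five, even if each is equally likely to escape. Neither equal expression nor volume normalization corrects for this.

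The mutant could even retain each deposit less well and still produce fewer positive buds. Alternatively, protein spread through the connected matrix might remain below the threshold for a visible focus. Some foci could also form within buds during the 90 minutes of induction, so their presence need not mean that they crossed the neck.

I would conclude that most buds remain free of visible aggregates without fission, but that its contribution to retention is unresolved, and I would leave DNM1 intact in the production strain. The one follow-up I would run is time-lapse imaging after stopping induction, counting the foci in each mother and the fraction that cross into the bud. I am confident that the present percentages cannot show that fission is irrelevant or harmful to retention. Fewer, larger deposits are my leading explanation for the difference, although that remains an expectation until they are counted.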